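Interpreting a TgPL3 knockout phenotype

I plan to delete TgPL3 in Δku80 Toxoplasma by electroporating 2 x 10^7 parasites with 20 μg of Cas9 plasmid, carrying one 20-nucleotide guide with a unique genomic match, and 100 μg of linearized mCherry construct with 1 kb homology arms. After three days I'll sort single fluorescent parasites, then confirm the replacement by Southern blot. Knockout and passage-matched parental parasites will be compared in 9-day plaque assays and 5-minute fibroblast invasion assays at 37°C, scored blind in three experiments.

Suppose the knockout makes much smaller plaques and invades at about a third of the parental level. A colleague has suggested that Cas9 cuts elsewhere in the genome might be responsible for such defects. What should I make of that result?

An off-target explanation requires Cas9 to cut a second site, the parasite to survive with a mutation there, and that mutation to impair invasion. Each step is unlikely here. The guide has a unique match in a small genome, and Cas9 expression is expected to be transient. More importantly, Δku80 parasites lack efficient non-homologous end joining, the main route from stray cuts to small mutations. In this haploid organism, a break without a matching donor will usually be repaired faithfully from a sister chromatid or kill the cell, leaving few mutant survivors.

An unrelated change could also be fixed during single-cell cloning, and the Southern blot would not reveal a distant point mutation. However, chance mutations that cut invasion threefold are rare, and passage matching limits differences from culture adaptation.

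The result is therefore best read as showing that TgPL3 is needed for efficient invasion and normal plaque growth, with off-target cutting an improbable cause. Reduced invasion plausibly contributes to the small plaques, although nine-day plaques also reflect replication, egress and motility. Complementation would provide the usual formal confirmation and would be expected to restore both phenotypes.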